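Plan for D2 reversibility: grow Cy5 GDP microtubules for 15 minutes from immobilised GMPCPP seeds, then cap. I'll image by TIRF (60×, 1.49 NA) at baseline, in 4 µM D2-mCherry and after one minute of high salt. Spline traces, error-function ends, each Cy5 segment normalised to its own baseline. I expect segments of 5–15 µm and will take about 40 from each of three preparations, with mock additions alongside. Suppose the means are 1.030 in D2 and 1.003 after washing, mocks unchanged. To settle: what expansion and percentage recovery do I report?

Let's put the percentages into distances first. On segments of 5–15 µm, 3% is 150–450 nm, while the 0.3% remaining after washing is 15–45 nm. Spline tracing with error-function ends suits well-labelled, isolated filaments that are much longer than the optical blur, lie in focus and keep the same subunits between images. Our segments are many times the roughly 300 nm blur, and the seed and cap protect their ends from subunit turnover, so they fit those assumptions well.

Could the lengths we sample distort the percentage? If we locate each end to roughly 30–50 nm, a difference between two lengths carries about 60–100 nm of error. That is 1–2% for a 5 µm segment and a third as much for a 15 µm one. Short segments will scatter more, but random error has no preferred direction, and across about 120 segments it falls to roughly 0.1%. Any fixed end offset almost cancels when we compare each segment with its own baseline.

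To mimic the expansion, we would need a D2-dependent error of about 300 nm on a typical segment, or 150 nm at each end. That is implausibly large for fitted Cy5 boundaries, and the unchanged mocks argue against bleaching or solution exchange producing it. Plotting added length against starting length gives us a simple confirmation from the same data, since lattice expansion should give a slope near 0.03 and an intercept near zero.

We report 3.0% expansion in D2 and 0.3% residual expansion after high salt. Recovery is (1.030 − 1.003)/(1.030 − 1.000), or about 90%, with uncertainty taken across the three preparations. We can describe the expansion as largely reversed by a one-minute salt wash. The residual is close enough to our measurement limit that we should not claim a permanently expanded fraction from it.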